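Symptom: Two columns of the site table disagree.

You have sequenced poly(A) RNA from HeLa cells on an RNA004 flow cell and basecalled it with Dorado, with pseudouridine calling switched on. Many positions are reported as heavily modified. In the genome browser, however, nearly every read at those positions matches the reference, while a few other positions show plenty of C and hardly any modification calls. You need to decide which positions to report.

Likely cause: Clean alignments are normal here. The U-to-C error that revealed pseudouridine on RNA002 is often almost absent on RNA004, so its absence does not count against a call.

Remedy:

1. Switch off any minimum-mismatch filter, and never add C calls to modified calls. They may come from variants or misplaced reads.
2. Mask genomic variants. Count only reference-matching reads classified as modified or canonical, and require 20 or more.
3. Process unmodified in vitro transcribed RNA with the same model and thresholds. Find its false-positive rate for each site's centred 9-mer. Without this control, calls are provisional.
4. Subtract that rate from the site's modified fraction, and report sites at 20% or above.
5. Flag thin coverage, low-complexity sequence and any other putative modification within five bases. Set the C-rich positions with little Dorado signal aside for separate testing.
6. Assign high confidence only with independent evidence. Replicate agreement is insufficient.

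Verification: Experience varies between laboratories, and accuracy at partial occupancy is unestablished. Run modified and unmodified oligonucleotides matching your key sites, and recalibrate whenever the model changes.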